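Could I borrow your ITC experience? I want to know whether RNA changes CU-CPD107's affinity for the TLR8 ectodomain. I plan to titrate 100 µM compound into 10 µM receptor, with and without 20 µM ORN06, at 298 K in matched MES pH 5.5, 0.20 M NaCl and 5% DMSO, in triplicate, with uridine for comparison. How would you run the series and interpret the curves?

Let's start with what makes heat. The compound could bind ORN06 directly, but a small ligand lacking multiple positive charges is unlikely to bind a short RNA strongly in 0.20 M salt. Titrating it into RNA alone will show whether that heat rivals the receptor signal.

Next we consider range. A typical run reaches about twofold molar excess, roughly 15–20 µM compound. That suits a dissociation constant around 1 µM, but gives a shallow curve at tens of micromolar. Uridine without RNA is weak enough to need roughly millimolar syringe concentrations.

We would run each ligand into receptor, preincubated receptor plus ORN06, buffer and RNA alone, using about nineteen 2 µl injections in a small-cell instrument and closely matched DMSO. Uridine should bind more tightly with RNA, providing our positive control. If the first compound curve is shallow, we raise its concentration as solubility permits.

After subtracting the appropriate blanks, we compare fitted dissociation constants, since peak heights also reflect enthalpy. A lower constant with ORN06 means RNA strengthens binding, a higher one means it weakens binding, and matching, well-constrained values mean no detectable effect. A flat trace means only that binding was not detected, because it could be weak or nearly heatless.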